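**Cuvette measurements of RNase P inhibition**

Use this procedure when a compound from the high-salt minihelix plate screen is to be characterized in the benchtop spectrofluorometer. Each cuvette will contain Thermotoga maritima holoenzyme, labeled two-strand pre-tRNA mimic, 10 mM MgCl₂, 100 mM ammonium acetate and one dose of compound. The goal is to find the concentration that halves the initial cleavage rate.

1. Calculate the DMSO percentage at your highest dose before making stocks. The screen's tolerance of 30% does not transfer, since in routine use this substrate and buffer allow only about 2%.

2. Record three compound-free traces each with no solvent, that DMSO percentage and 10% PEG 200. A DMSO reference cuvette alone cannot expose suppression, because it suffers the same loss as the samples.

3. Scale each trace between uncut and fully cut substrate in the matching solvent, at fixed instrument settings. This separates altered brightness from altered rate.

4. Verify definite cleavage without solvent, because every comparison depends on that rate.

5. Retain DMSO if it sustains the rate. Potent compounds needing well under 2% require no change of vehicle.

6. If DMSO reliably slows cleavage, make stocks in PEG 200 and run at 10%, once solubility and activity are confirmed. Confirmation matters because this vehicle was adopted for mimic titrations through use, without side-by-side rate testing. If it fails, reduce DMSO and strengthen the stocks.

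7. Include a matched vehicle cuvette and a solvent-free cuvette in each session, so that any solvent loss stays visible.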